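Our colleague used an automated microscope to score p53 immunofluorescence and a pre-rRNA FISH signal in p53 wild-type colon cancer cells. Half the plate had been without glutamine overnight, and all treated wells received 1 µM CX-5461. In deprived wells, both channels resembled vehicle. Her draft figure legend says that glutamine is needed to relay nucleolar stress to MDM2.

The FISH channel gives no sign that there was any stress to relay. Glutamine-deprived cells can retain their pre-rRNA at this concentration, leaving p53 unchanged although they keep producing uL5 and uL18.

She should run another plate with vehicle and a series from 1 to 10 µM in each medium, fix at 8 hours, and scale both channels to medium-matched vehicle wells. The top concentration can recover both responses, though she must confirm that in her line. Her legend becomes plausible only if the FISH signal fades while nuclear p53 stays dim.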